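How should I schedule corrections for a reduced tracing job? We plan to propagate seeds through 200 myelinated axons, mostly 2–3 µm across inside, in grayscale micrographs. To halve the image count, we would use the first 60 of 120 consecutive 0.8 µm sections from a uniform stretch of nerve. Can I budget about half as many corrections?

**Best answer:** Cutting the number of steps in a tracking job saves proportionate effort only if each step stays equally difficult. When the saving comes from longer jumps, the target has more room to move between views. With axons under 4 µm, dropping alternate sections actually raises total corrections by about a third, probably because inherited seeds miss the narrow interiors.

Your 60 sections are consecutive, however. Each seed still travels 0.8 µm, and you simply cover half as much nerve, so the chance of a stop per image should stay about the same.

So yes, budget half. Multiply axons by images by your program's stop rate at that spacing. With a provisional rate of 0.05, that gives 200 × 60 × 0.05, or about 600 corrections. Trace all 60 sections as planned.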